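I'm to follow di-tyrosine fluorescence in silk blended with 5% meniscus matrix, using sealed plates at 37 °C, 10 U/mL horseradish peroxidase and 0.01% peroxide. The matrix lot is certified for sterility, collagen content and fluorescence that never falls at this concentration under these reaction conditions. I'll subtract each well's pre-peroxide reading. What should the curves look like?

Evaporation is the obvious worry, but the plates are sealed. More interesting is that I'm subtracting one early value from a mixture with its own glow. If that background shrinks, it cancels part of a real increase, as when bacteria lighten a brown wood extract and conceal their growth from a turbidity reading.

Meniscus matrix can do this, dimming for about ten minutes after enzyme and peroxide meet, more so with more peroxide. That calls for matrix-only wells zeroed at their minimum. But the error requires a fall, and this lot is certified to have none under my exact conditions.

Ordinary subtraction is adequate, then. I'll read just before peroxide, immediately afterwards and every five minutes, and subtract the starting value. I expect curves that rise from zero and level off.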